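To time the fast gate of a chloride channel, physiologists use a mutant whose second, slower gate supposedly stays open. That gate still shuts frequently, however, and its briefer closures pass for fast ones, making the fast gate seem less often open. A function described as abolished can persist enough to distort a sensitive measurement.

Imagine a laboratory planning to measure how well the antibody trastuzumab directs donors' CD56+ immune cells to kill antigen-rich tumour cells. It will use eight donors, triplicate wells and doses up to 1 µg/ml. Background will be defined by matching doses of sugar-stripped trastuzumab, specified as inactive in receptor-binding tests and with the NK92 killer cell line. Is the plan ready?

Here too, a modified part is being counted as a missing one. The antibody's stem, which summons the killers, remains in place just as the slow gate does, and donor cells are far more responsive than NK92. Killing credited to background would be taken from trastuzumab's score.

The stripped antibody does drive killing by donor cells, possibly through many weak contacts acting together. It is roughly 200 times less potent, yet reaches about 40% of normal killing at the planned top dose. The laboratory should define background with both cell types and no antibody, dilute both antibodies tenfold from 1,000 to 0.0001 ng/ml for every donor, and regard the stripped version as inert only where it adds nothing.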